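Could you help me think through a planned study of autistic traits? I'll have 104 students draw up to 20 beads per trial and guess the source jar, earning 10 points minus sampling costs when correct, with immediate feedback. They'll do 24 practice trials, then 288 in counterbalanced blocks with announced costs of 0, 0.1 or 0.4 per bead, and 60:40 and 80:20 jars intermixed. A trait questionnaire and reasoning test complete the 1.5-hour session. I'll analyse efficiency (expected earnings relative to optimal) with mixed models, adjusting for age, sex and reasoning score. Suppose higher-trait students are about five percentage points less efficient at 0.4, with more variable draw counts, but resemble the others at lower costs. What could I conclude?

Let's start with what the beads task relies on. It was developed to study probability judgement in ordinary adults and later used clinically, often with few trials and no explicit costs. Scoring it against an optimum assumes that people understand the jars and know the payoffs. We have students, announced costs, 24 practice trials and immediate feedback, so those assumptions are reasonable. Adjusting for reasoning, together with similar performance at lower costs, also makes general misunderstanding unlikely.

The short version never had to withstand 288 trials, so we should consider fatigue and habits carried between blocks. Someone leaving a free block might keep oversampling at 0.4. But counterbalancing spreads that block across positions, so manufacturing our result would require higher-trait students to be concentrated in unfavourable orders, along with a substantial order effect. That is unlikely with 104 students, and we can check it by adding order to the model.

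Next we ask whether efficiency is equally sensitive everywhere. Five extra beads cost two points at 0.4, half a point at 0.1 and nothing when free, so inconsistent stopping is punished most at high cost. That limits any claim that the underlying difference is wholly absent at lower costs. However, the lost earnings are real, and the draw counts themselves become more variable, which the scoring cannot cause.

Provided the trait-by-cost interaction supports the contrast, we can conclude that higher autistic traits in these students are associated with less efficient sampling when information is expensive, by about five percentage points after adjustment. Less consistent stopping is a plausible contributor, which we can examine by separating average oversampling or undersampling from variability within each jar ratio. The finding concerns traits in students and does not establish causation or extend automatically to diagnosed autism.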